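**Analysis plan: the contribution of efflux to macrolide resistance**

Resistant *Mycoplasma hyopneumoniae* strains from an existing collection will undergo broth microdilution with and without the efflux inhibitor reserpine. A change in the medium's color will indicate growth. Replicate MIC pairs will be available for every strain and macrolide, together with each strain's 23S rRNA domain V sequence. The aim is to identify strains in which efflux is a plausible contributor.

**Dose.** Reserpine will be used at 5 µg/mL, which allows normal growth while still revealing large MIC shifts. Adding the conventional 20 µg/mL inhibits growth in the absence of antibiotic and could create false evidence of efflux.

**Scope.** These effects are established for the ATCC 25934 lineage in a single medium. Other lineages or media will first be checked without antibiotic at 5, 10 and 20 µg/mL against matched solvent and untreated cultures. The highest dose causing no color delay will be adopted once daily colony counts for 96 hours confirm normal growth.

**Validity.** Solvent will be equal within each MIC pair. Every strain's reserpine-only, solvent-only and untreated controls must change color together.

**Outcome.** We will divide the MIC without reserpine by the MIC with it and interpret the ratio beside the sequence, since target mutations can accompany efflux. Whether 5 µg/mL produces the full shift is unsettled, so unchanged MICs will not rule efflux out. Reproducible ratios of four or greater will be reported as suggestive of efflux.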